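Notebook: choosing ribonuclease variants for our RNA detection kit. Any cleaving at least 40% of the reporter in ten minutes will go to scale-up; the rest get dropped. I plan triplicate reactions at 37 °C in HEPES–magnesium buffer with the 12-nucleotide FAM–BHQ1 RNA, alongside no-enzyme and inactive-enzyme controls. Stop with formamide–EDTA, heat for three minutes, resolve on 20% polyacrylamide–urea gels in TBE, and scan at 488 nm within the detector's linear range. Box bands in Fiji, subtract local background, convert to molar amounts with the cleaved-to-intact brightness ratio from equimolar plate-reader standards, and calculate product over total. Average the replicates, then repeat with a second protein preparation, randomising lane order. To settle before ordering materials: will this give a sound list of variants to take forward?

The scanner sees only FAM, so I want to know what state that dye is in when each band is counted. Cleavage leaves it on a short, bright fragment, while intact reporter keeps it tethered to BHQ1. The quencher fragment is invisible, which is harmless because each cleaved molecule still yields one fluorescent product. Formamide, EDTA and heat should stop a magnesium-dependent enzyme, and the controls would reveal breakdown during handling. A 20% gel should separate the products from a twelve-nucleotide substrate adequately.

The intact band will be dim, so a brightness correction is needed. My difficulty is that the ratio comes from solution in a plate reader, whereas the molecules are measured inside a urea gel. Quenching depends on how closely the ends approach and whether the dyes touch. Urea, the loss of magnesium and the gel matrix can all change that, and the instruments differ in optics and background. Staying within the detector's linear range does not make the ratio transferable.

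Would the mismatch matter? Suppose, purely for illustration, that product is twenty times brighter than intact reporter in the plate but only five times brighter in the gel. A true 40% cleavage would then be calculated as roughly 14%, and a good variant would be dropped. Weaker quenching in the gel seems the likelier direction, although I cannot be certain. The negative controls would still read near zero, and a second protein preparation would repeat the same bias. Rankings should survive, but your decision uses an absolute threshold.

I would make one change, replacing the plate-reader correction with known mixtures of intact and fully cleaved reporter run on each gel. These should span zero to complete cleavage, include a 40% mixture, and match the samples in loading, stop solution and heating. I am fairly confident the original conversion risks misclassifying variants, and that reading them against these standards will give a sound list.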